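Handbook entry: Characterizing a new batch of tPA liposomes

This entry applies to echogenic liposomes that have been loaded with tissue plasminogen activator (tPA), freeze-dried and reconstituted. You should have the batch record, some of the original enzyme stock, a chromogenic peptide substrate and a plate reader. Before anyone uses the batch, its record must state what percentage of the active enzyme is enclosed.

Block accessible tPA with the protein inhibitor PAI-1, and count the surviving activity as enclosed. Enclosed tPA can cleave small peptides in these liposomes, so comparing intact and lysed samples can score it as external.

1. Prepare liposomes at 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. Run matched free tPA throughout to test both inhibitor and detergent.
2. Assign four tubes of equal final volume to buffer (A), PAI-1 (B), Triton X-100 (C) and both (D), so each inhibited sample has a detergent-matched reference.
3. Give C and D 0.5% Triton first, to expose their contents. Then give B and D a two- to fourfold molar excess of active PAI-1 over total tPA. Allow five minutes at room temperature for each addition.
4. Dilute 40-fold, then serially, in buffer with 1 mg/mL BSA, to find where rate is proportional to concentration.
5. Mix 100 µL with 100 µL of 2 mM Pefachrome tPA and record blank-corrected initial slopes at 405 nm. A plasminogen-coupled assay would miss enclosed enzyme.
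6. Report **100 × B/A**, with 100 × D/C as background, usually a few percent. Activity in B can resemble failed inhibition, but if it disappears in D, it is your measurement.
7. Confirm that free tPA is almost fully inhibited and that extra PAI-1 lowers B no further, to exclude a shortage of inhibitor.
8. Correct C for Triton's effect on free tPA and compare it with A, because the evidence comes from one formulation and labs differ on what lysis adds. If corrected C is clearly higher, substrate access may be limiting, so use it in 100 × [1 − (A − B)/C].

Do not substitute pellet recovery, which includes surface-bound enzyme. Note in the record that protection shows shielding without proving location in the lumen.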